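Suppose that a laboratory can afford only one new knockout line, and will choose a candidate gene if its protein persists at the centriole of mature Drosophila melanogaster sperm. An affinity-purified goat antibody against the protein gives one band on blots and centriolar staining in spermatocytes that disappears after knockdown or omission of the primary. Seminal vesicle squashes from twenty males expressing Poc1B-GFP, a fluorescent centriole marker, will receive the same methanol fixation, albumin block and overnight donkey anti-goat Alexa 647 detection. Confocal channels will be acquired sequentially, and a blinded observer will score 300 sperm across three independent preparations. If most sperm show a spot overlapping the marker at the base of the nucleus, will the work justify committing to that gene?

The single band and the loss of staining after knockdown are good evidence that the antibody recognizes its target in spermatocytes. Between that stage and the seminal vesicle, however, the cell discards most of its cytoplasm, compacts its nucleus and remodels its centriole. The antibodies will therefore meet a different structure, and none of the stated controls tests what sticks to it.

Methanol could extract the protein, or tight packing could hide its epitope. Both would cause a false negative, so neither undermines a positive result. The albumin block may carry bovine IgG, which anti-goat antibodies can recognize, but a general coating would mainly produce haze, and the same block gave a clean omission control in spermatocytes.

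The primary and then the secondary next reach the dense junction between nucleus and tail. Either could be retained there without the target. Alexa 647 is negatively charged and can promote binding to basic proteins, while an overnight incubation gives the conjugate ample time to enter compact material. Because every sperm has the same architecture, such binding could produce a neat spot in the same place in nearly every cell. Blinding, 300 sperm and three preparations would establish that the spot is reproducible without identifying its cause.

At the microscope, the marker itself could in principle leak into the antibody channel. GFP is essentially unexcited by the far-red laser, though, and acquisition is sequential, so this can be dismissed. Chance overlap with scattered speckles is likewise implausible in most of 300 cells.

As designed, the work would not justify spending the only knockout. A false spot is a credible risk rather than a certainty, but this experiment clearly could not distinguish it from persistence. Process mature sperm in parallel without primary antibody, and also stain mature sperm from the existing knockdown, using identical incubation and imaging settings. Commit to the gene only if the spot disappears without primary and weakens markedly after knockdown while Poc1B-GFP still marks the centriole.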